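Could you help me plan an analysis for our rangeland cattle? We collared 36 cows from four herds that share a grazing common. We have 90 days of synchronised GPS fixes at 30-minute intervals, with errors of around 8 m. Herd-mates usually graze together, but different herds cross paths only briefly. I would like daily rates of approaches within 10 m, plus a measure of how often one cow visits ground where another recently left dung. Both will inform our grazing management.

Most people would first predict each cow's position every minute and replace the raw network, expecting only extra contacts. That helps with rare meetings, but it can reduce rates among herd-mates. Separate fits can shift companions a few metres apart, and successive predictions are so correlated that a whole half hour may contain no close minute. These losses can exceed the gains, so keep the raw network and work as follows.

1. Fit a continuous-time movement model to each cow and predict on one shared minute grid. Compare the distances between fitted and recorded positions with your 10 m limit.
2. Weight pairs of positions by w = f(distance) × g(lag), where f is one within 10 m and zero beyond. Direct contact uses zero lag only. For dung, use g = exp(−lag/T), with T its mean persistence. Keep A following B separate from B following A.
3. Reduce predictions to half-hour windows before calculating daily rates. For direct contact, count a window once if any minute qualifies. Put indirect weights on the same half-hour footing, since more time steps alone inflate totals.
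4. Give most attention to comparing raw and predicted rates pair by pair. Count links that appear, vanish, rise and fall, both within and between herds. At each recorded contact, check how far apart the models put the cows. A network can gain links while its strongest ones weaken.
5. Use predictions to locate rare crossings. Where herd-mates lose contacts, publish both rates. A joint movement model might help, but treat that remedy as untested.
6. Repeat at 5 and 15 m and with other fits. Thin fine-scale or simulated tracks, including cows moving together, to 30 minutes and count missed and false contacts.

That last check matters because position errors grow with longer gaps, the tolerable gap depends on the species, and accuracy for cohesive herds is not established. Neither of your networks is ground truth.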